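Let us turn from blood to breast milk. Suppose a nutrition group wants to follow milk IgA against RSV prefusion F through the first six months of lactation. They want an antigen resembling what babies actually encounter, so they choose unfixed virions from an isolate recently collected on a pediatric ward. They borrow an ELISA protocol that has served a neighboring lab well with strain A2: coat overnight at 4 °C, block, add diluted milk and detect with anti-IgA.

The step to question is that night in the refrigerator. Laboratory strains generally withstand it, but many clinical isolates keep better at 20 °C. In a sensitive one, a day of cold can erase much of the prefusion signal with total F intact. The wells look properly coated, and the mothers probably appear to have less prefusion-specific IgA than they do.

So begin with one to two hours of coating in PBS at a controlled 20 °C, and use the plate at once, because time costs you prefusion F even there.

Those times are only starting points, and we have little conformational evidence across isolates. How do you check yours? Hold it at each temperature and sample at zero, 12 and 24 hours, plus your intended duration, counting chilled purification steps. Passing at 12 hours does not validate a longer hold. Probe triplicates with AM22 for prefusion F and with palivizumab for total F. Call the background-subtracted signals P and T, and track P/(P + T) relative to time zero. Pick whichever condition retains most while giving enough total signal.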